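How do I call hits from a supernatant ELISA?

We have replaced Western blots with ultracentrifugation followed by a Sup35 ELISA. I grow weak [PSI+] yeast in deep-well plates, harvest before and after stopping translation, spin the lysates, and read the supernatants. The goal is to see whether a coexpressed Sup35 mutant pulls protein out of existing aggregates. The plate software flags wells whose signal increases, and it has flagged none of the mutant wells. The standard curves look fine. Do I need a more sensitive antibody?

Fix the flagging rule first. Whatever detector you use, weak prion aggregates go on removing monomer from solution once synthesis has stopped. Added release may only prevent that depletion, leaving no increase for any antibody to find.

Lay out four groups with at least five cultures each: wild type and mutant at matched total expression, each with cycloheximide alone or with 3 mM guanidine hydrochloride added. Split the two treatments from the same starting cultures. Have the software divide the supernatant concentration at about 100 minutes by the starting concentration.

Call a hit only when the mutant's quotient is significantly above the wild-type quotient without guanidine, and falls significantly when guanidine inhibits Hsp104. A level mutant signal qualifies if wild type declines and guanidine makes the mutant decline too. The guanidine-treated wild type tells you the inhibitor's background effect.

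Your format needs one extra check. Aggregates shrink during the incubation, and small ones may escape pelleting and register in the ELISA. Run representative supernatants on semi-denaturing agarose gels to confirm that the signal is monomeric.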